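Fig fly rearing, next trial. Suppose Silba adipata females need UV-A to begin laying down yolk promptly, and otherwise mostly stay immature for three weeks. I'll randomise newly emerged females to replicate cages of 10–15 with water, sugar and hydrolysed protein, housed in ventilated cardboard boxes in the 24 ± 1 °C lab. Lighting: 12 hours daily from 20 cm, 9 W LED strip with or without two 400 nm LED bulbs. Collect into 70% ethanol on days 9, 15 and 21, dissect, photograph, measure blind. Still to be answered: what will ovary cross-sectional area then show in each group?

Ovary area should be clearly larger with the extra bulbs, probably beginning to separate by day 9 and differing strongly on days 15 and 21. Under the strip alone, most ovaries should stay small, with an occasional female maturing.

Yolk accounts for most ovarian enlargement, so area will follow its deposition. A 400 nm LED emits a band extending into the upper UV-A, whereas an ordinary white strip supplies almost none.

The bulbs also add heat, but in ventilated boxes at 20 cm, a rough estimate is a degree or two at the cages. If development doubles in rate per 10 °C, that speeds it by about 7–15%, making a day 9 female resemble one at day 10. This is far too little to produce prompt maturation in flies that would otherwise remain immature for three weeks.

With cages as the replicates, expect a rising curve under UV-A, levelling off as eggs mature, and a low, nearly flat one without it.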